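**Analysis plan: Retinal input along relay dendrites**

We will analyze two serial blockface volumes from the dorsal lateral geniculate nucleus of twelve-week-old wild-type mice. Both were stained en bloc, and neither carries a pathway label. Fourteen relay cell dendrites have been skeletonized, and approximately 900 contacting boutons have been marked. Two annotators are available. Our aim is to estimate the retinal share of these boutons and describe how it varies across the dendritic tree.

The natural first pass would classify large boutons with pale mitochondria as retinal. That could overstate the share, because F2 boutons, which arise from interneuron dendrites, have comparable volumes and sometimes pale or ambiguous mitochondria. Vesicle shape and synaptic symmetry may be unreadable, so most annotation time will go to steps 2 and 3.

1. **Screening.** Annotators will rate mitochondria across adjacent sections as pale, dark, ambiguous or absent. No volume threshold will apply, as it would discard small retinal terminals. Boutons lacking mitochondria will remain in the denominator, and their parent axons will be inspected.
2. **Incoming synapses.** The full membrane of each pale or ambiguous bouton will be examined. Any bouton that both forms and receives synapses will be assigned to F2.
3. **Parentage.** Remaining candidates will be traced. Those joining a dendrite with presynaptic sites will be assigned to interneurons, and those joining an axon with consistently pale mitochondria will pass. Truncated or doubtful cases will be unresolved.
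4. **Estimation.** For N boutons, R passes and U unresolved candidates, the putative retinal fraction will be R/N to (R+U)/N. This interval expresses classification uncertainty alone.
5. **Stratification.** Fractions will be given by branch order, separating triad-bearing X-like dendrites from Y-like dendrites with adherent junctions and no triads. We expect the most reclassification on the former.
6. **Audit.** All triads will be reviewed. Where one accepted bouton receives a synapse from another, the recipient will be treated as probable F2.
7. **Local validation.** Support for this concern is limited, unconfirmed by labeling and inconsistent between laboratories. We will therefore use no external correction factor. We will report how many pale boutons were F2, and rate verified interneuron terminals blind to learn how often our preparation makes them appear retinal.

For any dendrite left unscreened, we will describe its pale boutons as putatively retinal and state that interneuron dendritic terminals may be among them.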